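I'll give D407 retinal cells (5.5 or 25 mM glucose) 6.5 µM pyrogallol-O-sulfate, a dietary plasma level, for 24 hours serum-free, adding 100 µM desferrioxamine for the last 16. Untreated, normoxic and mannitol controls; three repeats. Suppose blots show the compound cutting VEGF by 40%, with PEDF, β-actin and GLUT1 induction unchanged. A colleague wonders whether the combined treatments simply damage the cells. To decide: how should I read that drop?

I should read the drop as a selective reduction of about 40% in cellular VEGF protein by pyrogallol-O-sulfate, assuming the three repeats agree. General damage does not fit this pattern.

My colleague's question is reasonable, since serum withdrawal, high glucose and iron chelation all put some stress on cells. But the matched cultures without compound experience those same stresses. To explain the difference, adding 6.5 µM of a sulfated metabolite, a level found in plasma after ordinary food, would have to injure the cells enough within 24 hours to remove two fifths of their VEGF.

Injury on that scale should show in the other proteins, and GLUT1 is the most informative. Its induction by desferrioxamine requires cells to stabilise HIF, transcribe the gene and make new protein during the very hours in which VEGF is being made. Failing cells would mount a weaker response, yet these induce it fully. PEDF is also unchanged, and because it is a secreted protein like VEGF, that argues against general leakage or a failure to make secretory proteins. Steady β-actin would be weak evidence alone, since it is long-lived and equal loading evens it out, but it agrees with the other two. Simply having fewer cells would not lower VEGF relative to actin either.

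The preserved GLUT1 response also suggests that the compound is not shutting down HIF signalling as a whole. It acts on something more particular to VEGF, although these blots do not distinguish synthesis from turnover or release.

I'll report the reduction against the matching glucose and desferrioxamine condition, showing all three repeats and their spread. The conclusion is that a dietary concentration of the compound lowers VEGF, and with it the VEGF-to-PEDF ratio, by about 40% in D407 cells under chemical hypoxia.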